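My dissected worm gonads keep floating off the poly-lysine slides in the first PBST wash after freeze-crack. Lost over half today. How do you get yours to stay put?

My best bet is the coating, since old or ready-made poly-lysine slides often hold gonads poorly. I'd work through these in order:

1. Coat fresh slides. Clean them with ethanol, spread on 0.1% high molecular weight poly-L-lysine, dry at about 60°C and use them that day. A second coat helps.
2. Cut back the detergent and bacteria, which both interfere with sticking. Rinse the worms first, and keep Tween at 0.1% or less, or omit it until the washes.
3. Improve contact before freezing. Use about 10 µl under an 18 mm coverslip and wick away liquid until the gonads flatten slightly. Fix for only about five minutes, because fixed tissue sticks less well.
4. Freeze thoroughly, for at least ten minutes on a metal block on dry ice. Flick the coverslip off and plunge the slide into methanol at -20°C before it thaws.
5. Wash by lowering slides slowly into a filled Coplin jar, without rocking.

To find the cause quickly, run an old and a freshly coated slide together, and check a discarded coverslip. Gonads on the coverslip suggest poor contact or coating. Leaving the carcasses attached also gives them an anchor.

If you still lose too many, fix and stain in low-retention tubes, spinning gently between washes, and mount on an agarose pad at the end.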